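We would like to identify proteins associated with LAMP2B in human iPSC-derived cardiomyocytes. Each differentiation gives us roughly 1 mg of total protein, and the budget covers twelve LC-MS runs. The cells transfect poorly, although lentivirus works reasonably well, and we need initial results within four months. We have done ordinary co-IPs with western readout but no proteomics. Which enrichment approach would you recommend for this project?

I'd use anti-FLAG affinity purification of lentiviral LAMP2B, which builds on your co-IP experience.

1. Insert 3xFLAG after the signal peptide, since C-terminal fusions, including TurboID, can disrupt lysosomal sorting. Confirm near-endogenous expression and lysosomal localisation.
2. Split each of four differentiations between tagged LAMP2B, tagged LAMP2A (for isoform specificity) and empty vector, giving twelve runs.
3. Lyse in 1% digitonin or 0.5% DDM, using about 300 µg per IP with 10 µl magnetic beads.
4. Pilot by western, then finish with detergent-free washes and have the facility do on-bead digestion and label-free DIA. Book them now.

If recovery is low, drop LAMP2A and pool differentiations. For weak contacts, add DSP crosslinking. Endogenous IP is quicker, but LAMP2B antibodies bind the short tail and may displace partners. Abcam ab18529 can also bring down LAMP2A, so blot a pilot eluate for LAMP2A. If it's there, submit a parallel anti-LAMP2A IP and leave shared hits unassigned.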